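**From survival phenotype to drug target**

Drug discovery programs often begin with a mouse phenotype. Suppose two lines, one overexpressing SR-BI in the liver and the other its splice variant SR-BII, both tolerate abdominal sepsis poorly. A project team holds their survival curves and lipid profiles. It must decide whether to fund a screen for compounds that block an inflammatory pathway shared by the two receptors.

Similar mortality need not mean a shared target. Extra hepatic SR-BI can drain resting adrenal lipid almost completely and leave corticosterone inadequate in sepsis, despite minimal adrenal transgene expression. SR-BII overexpressers may lose over half their adrenal lipid without a clear hormone deficit. This distinction rests on little evidence, so establish it in each line before funding the screen.

Begin by quantifying the percentage of adrenal cortex stained by Oil Red O, both at baseline and after 24 hours of sepsis. Compare each line's septic corticosterone with wild-type values.

The deciding experiment has six arms: both lines and wild-type mice each receive either methylprednisolone with fludrocortisone or vehicle. Subtract vehicle survival from steroid survival within each genotype. Simply watching the genotypes converge is misleading, since treatment can kill additional controls.

A rescued line with depleted stores and low corticosterone probably has an endocrine contribution to its deaths, which weakens the case for the screen. An unrescued line warrants further mechanistic work, though it does not validate the proposed pathway.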